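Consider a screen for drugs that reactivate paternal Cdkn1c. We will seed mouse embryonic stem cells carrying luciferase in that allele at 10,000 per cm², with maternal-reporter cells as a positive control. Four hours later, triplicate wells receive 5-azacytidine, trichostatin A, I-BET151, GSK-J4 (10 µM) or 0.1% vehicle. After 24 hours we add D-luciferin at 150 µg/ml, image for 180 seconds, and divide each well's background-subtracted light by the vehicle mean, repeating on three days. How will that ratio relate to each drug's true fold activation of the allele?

The light from a well depends on both the output per cell and the number of living cells, so we must ask whether treated and vehicle wells finish with similar numbers. Embryonic stem cells double roughly every 12–16 hours, giving vehicle wells time to expand three- to fourfold. At active doses, 5-azacytidine and trichostatin A commonly arrest or kill these cells, and the other two drugs may slow them too. Arrest alone could therefore hide a threefold activation completely.

Repeating on three days will reproduce that bias. Our maternal-reporter cells confirm that we can detect light, but they cannot reliably correct for cell loss, because their allele may also respond to the drugs. We should measure viable cells in each well after imaging, and divide by that number before comparing with vehicle.

As planned, our ratio will be approximately the true fold activation multiplied by the number of viable cells relative to vehicle. It will underestimate activation by a different amount for each growth-inhibiting drug, and may reorder the hits or miss some entirely.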